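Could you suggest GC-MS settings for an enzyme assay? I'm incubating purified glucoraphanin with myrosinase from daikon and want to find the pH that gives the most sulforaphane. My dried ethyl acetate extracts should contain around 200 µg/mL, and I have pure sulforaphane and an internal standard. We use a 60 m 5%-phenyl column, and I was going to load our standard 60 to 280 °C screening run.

Change the oven before anything else: level off at 150 °C and resume heating only after sulforaphane elutes. Your screening run could destroy much of it inside the column, which a cooler injector cannot prevent. Inject at 225 °C, split 20:1, and leave the transfer line hot, up to 290 °C.

Run your standard first, viewing m/z 113 from start to finish. Look for a wide mound of 3-butenyl isothiocyanate just ahead of sulforaphane, even if its usual early peak is negligible. Support across instruments is thin, so confirm on yours that the mound is absent.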